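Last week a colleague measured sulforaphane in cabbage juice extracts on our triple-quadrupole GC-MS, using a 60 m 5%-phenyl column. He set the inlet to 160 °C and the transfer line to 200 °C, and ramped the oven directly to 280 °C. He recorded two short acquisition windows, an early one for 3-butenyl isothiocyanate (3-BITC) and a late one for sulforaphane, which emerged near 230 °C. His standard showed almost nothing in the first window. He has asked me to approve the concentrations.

Approving these results would treat an empty early window as proof that sulforaphane arrived intact. It shows only that little decomposed to 3-BITC in the inlet. At this elution temperature, much may decompose inside the column. Product formed along the way arrives as a broad hump just before sulforaphane, when he was not recording its ions. Calibration cannot be assumed to cancel that loss.

The essential correction is to hold the oven at 150 °C until the whole sulforaphane peak has passed. I suggest fitting a 30 m × 0.25 mm × 0.25 µm column of the same phase, with 1.5 mL/min helium. He should program 1 minute at 60 °C, a 10 °C/min climb to 150 °C, at least 14 minutes there, and a 20 °C/min climb to a final 10 minutes at 280 °C. Keeping his present column means lengthening the middle hold substantially.

His cooling elsewhere bought little. An inlet at 225 °C, split 20:1, normally loses less than 1%, and the transfer line can return to 250–290 °C without noticeable harm.

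He should then rerun the pure standard in full scan and plot m/z 113 without time windows. Any hump matching the 3-BITC spectrum means elution must be cooler still. A distinct early peak means he should raise the split or reduce the inlet temperature. After eliminating the hump, he should verify from the areas that 100 × 3-BITC / (3-BITC + sulforaphane) is less than 1%.

Finally, he should recalibrate over the extracts' range with an internal standard such as 2,6-dimethylphenyl isothiocyanate, determine his quantitation limit and reinject. Trace samples belong on LC-MS/MS, and the results cover only the free compound.

I cannot correct his old numbers, because the size of column losses is poorly established. Running the standard under both oven programs, and comparing the hump and the sulforaphane-to-internal-standard ratio, will show how much it matters here.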